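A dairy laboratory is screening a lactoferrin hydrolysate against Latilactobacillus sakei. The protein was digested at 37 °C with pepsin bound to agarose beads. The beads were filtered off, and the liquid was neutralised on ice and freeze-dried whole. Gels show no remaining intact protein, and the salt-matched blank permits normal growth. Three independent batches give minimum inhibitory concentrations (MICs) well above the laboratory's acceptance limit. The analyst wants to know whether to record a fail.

Record the fail, using the MICs as measured. To see why, suppose inhibition requires a concentration C of active material, digestion yields an active fraction y, and a fraction s of that survives the stopping step. Then, roughly, MIC = C/(y × s). When pepsin is stopped by heating, s can fall far below one, even though lactoferricin itself is stable, and a fresh digest stopped at pH 8.0 is needed. Here the enzyme left with the beads, and nothing exceeded 37 °C. There is no heat loss to recover, so this preparation misses the limit against this strain.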